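When human red cells are slowly frozen to −40 or −50°C in 15% glycerol, the ice recrystallization inhibitor β-PMP-Glc needs a short, warm incubation to protect them. At 110 mM, freezing immediately or after up to 10 minutes on ice throws away its benefit and leaves only about a fifth of the cells intact. That is below glycerol alone, although the size of the deficit is uncertain because glycerol controls vary.

Incubate for 5–10 minutes at room temperature instead, and expect about half the cells to survive, against roughly a third without the additive. Stagger your samples to keep exposure equal, because waiting 30 minutes lowers survival again.

The losses do not come from lysis during room-temperature incubation. The compound may need warmth and time to enter cells, or it may act on the membrane or slow glycerol equilibration. The timed warm step works whichever is right.

Titrate each compound, since a partial dose need not give partial protection. Halving β-PMP-Glc to 55 mM gives no benefit and may do harm. Use its bromophenyl analogue, β-pBrPh-Glc, at 25–35 mM in 15% glycerol, with 10 minutes at room temperature. This preserves about three quarters of the cells, against half at 55 mM.

One way to freeze 300 µL samples is to nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40 or −50°C, transfer to −80°C and later thaw at 37°C. Judge conditions by post-thaw hemolysis, and measure methemoglobin too, because free para-methoxyphenol can leave cells intact with nearly all their hemoglobin oxidized.

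Cold or skipped incubation makes little difference to small red cell samples slowly frozen in 15% glycerol alone, which lose about two thirds of their cells either way.

The incubation window is not established for other inhibitors, cell types or freezing conditions. For those, split one batch into replicate tubes with and without additive, and freeze them immediately, after 10 minutes on ice or after 10 minutes at room temperature. Adopt the warm step if it improves the benefit, keep your usual handling if the benefit is equal throughout, and try higher and lower doses if nothing beats its control.

For slowly freezing red cells with 110 mM β-PMP-Glc in 15% glycerol, give every sample and its matched glycerol control a timed 5–10 minutes at room temperature before cooling.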